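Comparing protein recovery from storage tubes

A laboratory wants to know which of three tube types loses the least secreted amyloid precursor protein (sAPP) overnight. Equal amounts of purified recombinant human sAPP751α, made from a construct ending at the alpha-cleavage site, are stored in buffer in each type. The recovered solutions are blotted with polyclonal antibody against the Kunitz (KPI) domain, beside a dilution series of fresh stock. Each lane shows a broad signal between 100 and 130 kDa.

Integrating all anti-KPI signal in this range can mislead when the sample is a brain extract. Cortex can contribute an extra band near 100 kDa, possibly immature APP or the related protein APLP2, that sAPPα and sAPPβ antibodies do not recognise. Detergent extracts also carry full-length APP, which overlaps the secreted forms.

Here the tubes received a single purified protein whose construct ends at the cleavage site. There is no tissue to supply APLP2 and no full-length APP to confuse with the product. The whole signal can therefore be treated as sAPP751α, and ordinary densitometry is appropriate.

Draw a box around the entire 100–130 kDa signal, keep its size constant across lanes and subtract local background. Plot the fresh dilution series, confirm that the samples fall within its linear range, and convert their intensities to amounts. Percentage recovery is 100 times the amount recovered divided by the amount originally added, allowing for the fraction loaded. Load equal volumes, since equalising protein would erase the loss being measured, and compare replicate tubes of each type.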